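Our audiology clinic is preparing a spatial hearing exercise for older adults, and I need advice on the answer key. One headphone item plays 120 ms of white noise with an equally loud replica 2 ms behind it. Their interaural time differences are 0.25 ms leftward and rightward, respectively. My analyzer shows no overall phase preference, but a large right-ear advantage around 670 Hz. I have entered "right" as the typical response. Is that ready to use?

Change it to "left," or you risk penalizing normal perception. With f in kilohertz, your left channel's gain is 2|cos(2.25πf)| and your right's is 2|cos(1.75πf)|. Those constants are the delay plus and minus the interaural difference. Plot both over the full bandwidth. You found a left-ear dip, but a right-ear dip follows near 860 Hz, and the seesaw continues, apparently providing little net direction. For an item that should sound rightward, shorten the delay to 0.25 ms, where the right ear is nowhere weaker.

Your analyzer also averages away brief timing cues. These tend to favor the first noise whenever a band's envelope increases, which plausibly explains why it dominates. To see them, apply gammatone filters between 0.2 and 1.5 kHz, standardize the envelope slopes as z, and tally instantaneous interaural delays weighted by 1/(1+exp(−z)), multiplied across ears.

Keep the noise broadband, since local levels may take over in narrow bands. The supporting evidence is limited, so try the key with normal-hearing adults of your patients' ages before scoring anyone.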